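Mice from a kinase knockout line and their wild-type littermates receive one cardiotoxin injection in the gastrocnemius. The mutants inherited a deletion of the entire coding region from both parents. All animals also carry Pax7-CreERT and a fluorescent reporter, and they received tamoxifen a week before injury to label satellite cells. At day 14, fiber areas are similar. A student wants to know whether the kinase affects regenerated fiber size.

**When can one injury conceal a protein's role?** It can do so when a stable protein survives in quiescent satellite cells after induced deletion. A preparatory injury, full regeneration, and confirmed protein loss should then precede the test injury.

**Could that happen here?** It could not, because these satellite cells never had the gene. Tamoxifen only switched on the label.

**How should the student proceed?** The student should keep the single injury, compare mean fiber areas with each mouse as one replicate, and report the difference with its confidence interval.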